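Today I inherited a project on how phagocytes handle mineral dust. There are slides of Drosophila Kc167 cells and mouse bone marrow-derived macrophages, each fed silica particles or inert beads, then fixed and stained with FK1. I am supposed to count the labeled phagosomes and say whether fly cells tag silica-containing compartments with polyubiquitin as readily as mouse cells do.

Could I see a ring in both cell types if one were there? FK1 lights up cytosolic polyubiquitin too, so a bright cell could pass for a poor recruiter.

I shouldn't assume that happens. Legionella vacuoles usually score about 55–80% positive in intact mouse macrophages and U937. Accounts of U937 masking conflict, Kc167 masking is unconfirmed, and I can't extrapolate to silica.

So I'll start intact, borrow wild-type and dotA Legionella controls for both hosts, and inspect the cytosol at one unsaturated exposure. Clear separation means I can count, taking at least 100 membrane-marked phagosomes per replicate and using undamaged ones for my cutoff.

If cytosol drowns the positive control, I'll record "not reliably assessable" and gently break both cell types in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide. I'll spin the postnuclear supernatant onto coated coverslips, fix, and stain. Mouse scores should hold and negatives should stay negative. Silica phagosomes may rupture or pellet with nuclei, so I'll check recovery before believing any difference.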